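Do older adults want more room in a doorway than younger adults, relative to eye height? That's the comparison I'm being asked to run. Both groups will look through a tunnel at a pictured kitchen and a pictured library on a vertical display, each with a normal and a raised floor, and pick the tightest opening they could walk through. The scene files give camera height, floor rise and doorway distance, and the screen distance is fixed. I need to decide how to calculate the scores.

Each judgment will come from someone whose felt eye level can sit well off the picture's vanishing point and goes up when the floor does. Camera height minus floor rise could therefore misdescribe their experience, at either age.

I'll finish each session with six line settings to felt eye level per room and floor, three from the top and three from the bottom. With h the mean's screen height above that opening's base, subjective eye height is h × doorway distance ÷ screen distance. I'll divide each person's widths by their own subjective heights and by the geometric ones, and report the age comparison both ways.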